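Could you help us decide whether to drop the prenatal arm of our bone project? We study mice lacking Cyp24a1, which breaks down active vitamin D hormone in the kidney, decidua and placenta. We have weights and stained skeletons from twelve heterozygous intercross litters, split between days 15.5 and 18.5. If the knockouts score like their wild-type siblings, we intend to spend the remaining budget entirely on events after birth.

Hold that decision until you have pregnancies with no mutant allele in them. This enzyme could influence hormone exposure throughout a litter, so similar siblings might all be equally delayed.

First, set up wild-type × wild-type matings beside new intercrosses for both days. Match breeders for colony, age and parity. Use variation among your existing litters to choose numbers, counting each dam once.

Next, score skeletons blind, retaining all three intercross genotypes and the new controls as separate groups. Plot ossification against weight, and see whether any early lag remains near term.

Then analyze each day separately, including cross, genotype, sex, litter size and a random litter term. Compare knockouts with wild-type siblings, and those siblings with the new controls. Together, these differences give the total prenatal effect.

Drop the arm only if the confidence intervals exclude differences you would care about. If the wild-type groups differ, check mating records and litter sizes, and present both baselines. This concern comes from limited evidence on another gene, so let your own comparison decide.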